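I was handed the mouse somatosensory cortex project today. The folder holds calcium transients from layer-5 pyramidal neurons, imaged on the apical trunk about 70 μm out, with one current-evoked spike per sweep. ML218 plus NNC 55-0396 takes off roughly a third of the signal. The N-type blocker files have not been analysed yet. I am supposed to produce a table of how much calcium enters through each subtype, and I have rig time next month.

I could enter 1 − drug/control in the table, but that assumes the dendrite saw the same spike twice. In this part of these cells, the T-type mixture lowers the spike, which should recruit fewer channels of other types. Losing a third therefore does not establish substantial T-type influx. N-type block can even raise calcium, by about a quarter, because BK potassium channels lose their trigger and the spike widens. Other labs' findings are mixed, so I need to see what happens in our slices.

My priority is voltage at 70 μm under each drug, delivered exactly as before. The somatic traces cannot answer this, but separate cells will do. I will load JPW1114 for 30 minutes, repatch without dye, acquire at 20 kHz, correct bleaching and average about four trials. I can skip millivolt calibration, though the noise means I want 8–10 cells.

I will compare heights first. Then I will align peaks, subtract control from drug, and compare the differences with prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms after the peak. For calcium timing, I will record 2 mM Cal-520FF at 20 kHz, fit ΔF/F with a product of sigmoids and differentiate. Widening in the first window, before the calcium current peaks, would suggest tight BK coupling.

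If I see that, or calcium goes up, I will apply 1 μM iberiotoxin and then add the calcium blocker. The quantity I need is 1 − (signal with both)/(signal with iberiotoxin). An increase that turns into a decrease would support coupling, although the estimate belongs to the broadened spike.

Wherever the spike shrinks, I will write that both spike and calcium fell and that the share is unresolved. The cause might be off-target, so I will also try a chemically unrelated blocker.

Only selective block with an unchanged local spike gets listed as an approximate share. For now, my table will show unranked drug-sensitive fractions, with a note that spike changes may contribute.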